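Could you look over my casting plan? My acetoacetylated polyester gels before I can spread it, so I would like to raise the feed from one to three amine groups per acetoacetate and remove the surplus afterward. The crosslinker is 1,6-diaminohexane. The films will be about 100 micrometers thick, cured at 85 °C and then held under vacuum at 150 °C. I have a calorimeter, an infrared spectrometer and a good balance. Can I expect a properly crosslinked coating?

Yes, that is a reasonable plan. Surplus feed causes lasting trouble when a diamine bound at one end can reach back to its own enamine and close a favorable ring. That appears to happen with 1,3-diaminopropane, whose six-membered aminal survives stripping and joins no chains. Tg then drops at high feed despite a normal nitrogen content.

Your diamine has six carbons between its nitrogens. Ring size is the spacer length plus three, so it would have to form an unfavorable nine-membered ring. Its dangling amines should remain available for transamination, making crosslinks as the released diamine evaporates.

Cast at your proposed ratio, cure, and strip to constant mass. Confirm that the ketoester bands at 1739 and 1714 cm⁻¹ have given way to enamine bands near 1649 and 1597 cm⁻¹, remembering that your polyester keeps an ester band of its own. Measure Tg, strip for longer, and measure again until it stops rising. Finish with your usual swelling test. Expect properties close to those of a well-cured stoichiometric film.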